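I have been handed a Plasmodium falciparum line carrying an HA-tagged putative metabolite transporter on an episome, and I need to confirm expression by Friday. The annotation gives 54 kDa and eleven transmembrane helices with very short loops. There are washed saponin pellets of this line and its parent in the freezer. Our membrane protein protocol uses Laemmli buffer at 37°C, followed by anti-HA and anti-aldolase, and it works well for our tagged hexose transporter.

Eleven helices with hardly any loops make this an extremely hydrophobic protein. Even 37°C could make it undetectable, probably through aggregation in SDS, so my first blot needs a room-temperature aliquot. Aldolase would look normal either way, and the hexose transporter's tolerance tells me only about that transporter.

I will digest both pellets with DNase I before adding SDS, since unheated lysates stay viscous. Next comes an equal volume of room-temperature 2× Laemmli, for a final 2% SDS and 5% β-mercaptoethanol. Before anything gets warm, I will split each lysate, giving half about 45 minutes on the bench and half the same time at 37°C. I will load equal amounts side by side, include a long exposure, and keep whichever treatment gives the clearest band absent from the parent.

The evidence for this failure is thin, but the paired lanes test it cheaply for my protein. If both are blank, I will turn to immunofluorescence, extraction and transfer changes, and construct and transcript checks.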